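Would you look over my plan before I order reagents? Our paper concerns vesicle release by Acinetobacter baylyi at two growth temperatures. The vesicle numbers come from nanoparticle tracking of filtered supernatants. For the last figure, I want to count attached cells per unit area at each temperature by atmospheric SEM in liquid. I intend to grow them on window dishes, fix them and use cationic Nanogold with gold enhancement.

Your plan fits the purpose. An osmium, thiocarbohydrazide, osmium, uranium and lead counterstain is needed when vesicles are counted in the images, because gold alone shows them poorly. Your vesicle numbers come from the supernatant, and the microscope only has to show whole cells, which gold outlines well.

Give the fixed dishes 20 minutes in 6 µM Nanogold and 10 minutes of enhancement, washing with distilled water after each. View them at 30 kV in approximately 10 mg/mL glucose, and count cells in randomly chosen fields.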